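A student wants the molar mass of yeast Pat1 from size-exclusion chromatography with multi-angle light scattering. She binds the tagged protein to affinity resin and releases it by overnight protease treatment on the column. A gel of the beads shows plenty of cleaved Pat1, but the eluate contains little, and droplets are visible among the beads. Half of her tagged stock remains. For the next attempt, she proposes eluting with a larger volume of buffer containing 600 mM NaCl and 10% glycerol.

Question 1. Is the proposed elution likely to recover the protein?

It is not. The cleaved protein has probably condensed and become trapped in the resin, just as it would be lost in a pellet. Pat1 condensates resist salt and glycerol, and they form below 1 µM, so a severalfold larger volume offers little help. Arginine dissolves them, but more is required after a day than after an hour. Her overnight material may be partly unrecoverable, so she should work from the tagged stock.

Question 2. How should she find a better buffer?

She should cleave a small sample in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP, at the protein concentration she expects on the column. Within an hour of droplets appearing, she should add pH-adjusted arginine to 0, 50, 100, 250, 500 and 750 mM, keeping protein concentration equal and testing salt and glycerol in parallel. She then checks each tube by microscopy, spins it and runs a gel. Dividing the cleaved band in the supernatant by that in an equal unspun volume gives the soluble fraction. She chooses the lowest concentration giving nearly complete recovery. These amounts are starting points, and only her own gel establishes the yield.

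Question 3. How should she run the preparation and verify the mass?

After confirming that the protease and resin work in the chosen buffer, she should cleave with arginine already present. Protein is concentrated on beads, so more may be needed there. Arginine must stay in the elution, clarification and running buffers, because removing it can restart condensation. She should keep every fraction, equilibrate the detectors in that buffer and measure the same day. Finally, she should look for aggregates, compare masses at two arginine concentrations that maintain solubility, and ideally test binding against protein that never condensed. Arginine may weaken real oligomers, and a clear solution can still contain misfolded protein.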